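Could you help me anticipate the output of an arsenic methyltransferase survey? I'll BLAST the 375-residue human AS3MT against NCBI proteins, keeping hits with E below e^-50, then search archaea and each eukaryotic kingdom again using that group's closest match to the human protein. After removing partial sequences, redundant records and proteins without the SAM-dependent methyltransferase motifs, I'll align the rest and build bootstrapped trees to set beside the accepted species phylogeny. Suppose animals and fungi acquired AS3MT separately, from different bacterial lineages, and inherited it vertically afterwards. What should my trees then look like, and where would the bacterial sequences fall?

A gene tree reflects divergence among the sequences retrieved, so the first question is whether the cut-off hides informative ones. An E-value of e^-50 corresponds very roughly to 35–40% identity over most of this protein. Divergent homologues will be missed, making gene counts and absences provisional. However, the second searches recover lineage-specific variants, and close bacterial relatives of the animal gene should be strong hits. Losing distant sequences is unlikely to merge two separately acquired groups, although searching bacteria with a fungal query would sharpen that donor's identification.

Unrelated methyltransferases or contaminating bacterial records could also give misplaced branches. The threshold largely excludes the former, and the latter would produce isolated tips rather than relocate a whole kingdom. Without transfer, animal and fungal sequences should group together within eukaryotes, apart from bacteria.

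Under the stated history, the trees should instead show separate animal and fungal clades, each nested within or sister to a different bacterial group. Bacterial sequences will therefore fall between them, with well-supported branches joining each clade to its donor's sampled relatives, rather than forming a single outgroup. Within each clade, branching should broadly follow the species phylogeny, allowing for losses and duplications. The deepest nodes may be weak, and transfer among bacteria may obscure the donors' exact identities.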